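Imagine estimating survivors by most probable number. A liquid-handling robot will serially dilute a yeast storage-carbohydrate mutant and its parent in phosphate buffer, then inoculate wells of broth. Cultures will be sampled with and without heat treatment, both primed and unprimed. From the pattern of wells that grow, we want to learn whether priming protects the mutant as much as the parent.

A well grows only if it receives a cell that survived both heat and dilution. With d as dilution survival, the estimated survival is therefore true survival × d(heated)/d(unheated). Unequal fractions leave a bias.

Lactate-grown *Candida albicans* tps1Δ loses viability in PBS, but your strain needs its own check. Hold both strains from every treatment for 20 minutes in buffer and in fresh medium, then enumerate them. Judge the mutant's shortfall against the parent's, since medium allows division.

Keep the buffer if estimates stay close and the mutant never fares worse. Otherwise, test 1 M sorbitol, and run the assay in a diluent that passes.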